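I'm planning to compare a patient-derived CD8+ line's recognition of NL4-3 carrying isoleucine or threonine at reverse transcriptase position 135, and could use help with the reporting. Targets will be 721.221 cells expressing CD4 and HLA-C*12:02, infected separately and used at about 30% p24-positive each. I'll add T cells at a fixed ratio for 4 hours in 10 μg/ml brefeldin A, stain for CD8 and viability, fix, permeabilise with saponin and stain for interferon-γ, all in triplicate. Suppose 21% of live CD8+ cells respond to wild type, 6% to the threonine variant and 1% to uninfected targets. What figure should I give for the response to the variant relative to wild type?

Let's put up 21, 6 and 1, and ask whether the 1 is a fair background for both viruses. Intracellular cytokine staining is usually run on blood cells pulsed with peptide. It relies on the presenting cells displaying the antigen while provoking little response themselves. Our targets are an Epstein–Barr virus-transformed B-cell line, which could stimulate patient T cells independently of HIV, or activate CD8-positive natural killer cells through its sparse class I. The uninfected targets carry those same features, however, and give only 1%, so this contribution is small and already measured.

Peptide pulsing also bypasses antigen processing, whereas we depend on it, and brefeldin A blocks the export of newly loaded HLA. But our targets are already infected and displaying peptide when the drug goes in, and both sets get the same four hours. NL4-3 Nef also largely spares HLA-C. If the substitution impairs processing or makes the complex less stable, that is part of the recognition difference we want to measure.

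Could separate infections leave us with unequal numbers of infected targets? To explain a fourfold difference, we would need roughly fourfold fewer in the variant wells, or a still larger shortfall if the response is nearing saturation. Both are about 30% p24-positive at a fixed cell ratio, so a mismatch of a few percentage points cannot account for it, and we need no further correction for infection.

We therefore subtract the background from each and divide, giving (6 − 1)/(21 − 1) = 0.25. We report the response to the threonine variant as 25% of wild type, a 75% reduction in the frequency of interferon-γ-positive CD8+ cells under these conditions. Alongside that figure, we give the net responses of 5% and 20%, the 1% background and the matched infection rates.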